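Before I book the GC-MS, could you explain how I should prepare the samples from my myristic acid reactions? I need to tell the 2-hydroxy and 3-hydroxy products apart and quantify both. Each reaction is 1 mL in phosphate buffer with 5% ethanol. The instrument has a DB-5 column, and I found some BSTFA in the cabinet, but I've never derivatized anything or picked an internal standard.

Acidify, extract, dry thoroughly, and heat with your BSTFA. It silylates both the acid and hydroxyl groups, giving derivatives you can distinguish on a DB-5.

Stop each reaction with 100 µL of 1 M HCl, adding more if needed to reach pH 2. Add the internal standard now so it tracks extraction losses. Pentadecanoic acid works well, at around your expected product level (10 µL of a 10 mM stock gives 100 µM). Avoid palmitic and stearic acids, which are common contaminants. Extract twice with 1 mL ethyl acetate in glass, dry the combined upper layers over sodium sulfate, and evaporate under nitrogen. Residual water and ethanol both consume BSTFA.

In a fume hood, add 50 µL dry pyridine and 50 µL BSTFA, ideally containing 1% TMCS. Cap tightly, heat at 70 °C for 45 minutes, dilute with 400 µL dry hexane, and run within a day. Old, opened BSTFA may have hydrolyzed, so buy fresh if its history is unknown.

Start with a 1 µL injection, a 10:1 split and a 250 °C inlet. Hold at 100 °C for two minutes, ramp at 10 °C per minute to 300 °C, and use a five-minute solvent delay. The isomers elute close together, so slow the ramp if they overlap. Both give m/z 373, but the 2-hydroxy derivative has a strong 271 ion and the 3-hydroxy derivative a diagnostic 233. Quantify on those two, using 285 for myristic acid and 299 for the internal standard.

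Buy both hydroxy acids, because their responses differ, and take five or six concentrations in reaction buffer through the whole procedure. Plot the area ratio to internal standard against concentration, and include a no-enzyme control. Run one standard mixture before committing your samples, since tailing or extra peaks usually mean moisture or tired reagent. If you also want any alkene product, analyze some extract before evaporation, which can remove it.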